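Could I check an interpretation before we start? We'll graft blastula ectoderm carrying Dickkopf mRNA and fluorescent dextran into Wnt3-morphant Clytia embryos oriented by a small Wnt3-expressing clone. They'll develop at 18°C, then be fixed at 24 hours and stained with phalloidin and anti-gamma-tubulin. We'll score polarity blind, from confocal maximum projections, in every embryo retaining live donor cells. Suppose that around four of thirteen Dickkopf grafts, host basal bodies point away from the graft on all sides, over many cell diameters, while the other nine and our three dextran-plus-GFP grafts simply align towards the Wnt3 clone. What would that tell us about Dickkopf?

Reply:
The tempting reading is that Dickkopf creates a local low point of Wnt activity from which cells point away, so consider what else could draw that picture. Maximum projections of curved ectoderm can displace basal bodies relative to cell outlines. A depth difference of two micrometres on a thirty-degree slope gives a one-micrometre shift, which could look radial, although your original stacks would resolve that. Projections would also conceal whether each graft lies flush. Might the four simply be those that healed badly? Your inclusion rule admits them, and three controls could easily miss an occasional failure.

How far such a disturbance reaches is something only experiment has shown, and in few embryos. In Clytia, a poorly integrated graft can itself become an aboral pole and orient distant host cells, possibly through strain. This outcome therefore would not establish that Dickkopf is a polarity cue.

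Reconstruct each graft in three dimensions before scoring polarity, and set apart any that protrude, form rosettes or are encircled by elongated cells. If poles persist around well-integrated grafts, confirm them without surgery by injecting Dickkopf mRNA and tracer into one blastomere.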